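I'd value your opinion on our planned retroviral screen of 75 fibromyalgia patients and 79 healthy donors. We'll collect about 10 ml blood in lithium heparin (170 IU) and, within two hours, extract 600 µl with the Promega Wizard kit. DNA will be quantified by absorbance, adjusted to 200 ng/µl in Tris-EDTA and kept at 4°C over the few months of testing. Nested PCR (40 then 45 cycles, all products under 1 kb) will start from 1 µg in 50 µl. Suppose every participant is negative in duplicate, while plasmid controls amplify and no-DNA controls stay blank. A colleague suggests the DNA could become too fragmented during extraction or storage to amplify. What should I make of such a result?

I first ask how short the DNA would have to get. Salting-out extraction of fresh blood typically gives fragments of tens of kilobases. Even with a break every 10 kb, roughly 90% of 1 kb targets would remain intact. Hiding an infection would take fragmentation to a few hundred bases across the collection, and purified DNA in Tris-EDTA at 4°C is ordinarily stable for far longer than a few months.

Heparin deserves a thought because it inhibits polymerase, and plasmid in clean buffer wouldn't reveal that. The 600 µl of blood contains about 10 IU. However, the Wizard procedure pellets the white cells and discards the plasma with the red-cell lysate, removing most of it, and the kit is intended to handle heparinized blood. If roughly 1% survived into a yield of 15 µg, each reaction would receive under 0.01 IU. That might cost some efficiency, but I doubt it would silence every sample through two rounds of PCR. Amplifying a similarly sized human gene and a low-copy plasmid spike in 1 µg of participant DNA would confirm both integrity and sensitivity.

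I would read the result as a real negative: no detectable provirus in either group's blood, and no support for an association with fibromyalgia. Fragmentation is not a credible explanation. Each reaction samples about 150,000 cells, and zero of 75 puts the prevalence of detectable infection in patients below about 4% with 95% confidence, although it can't exclude rarer infected cells or infection confined to other tissues.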